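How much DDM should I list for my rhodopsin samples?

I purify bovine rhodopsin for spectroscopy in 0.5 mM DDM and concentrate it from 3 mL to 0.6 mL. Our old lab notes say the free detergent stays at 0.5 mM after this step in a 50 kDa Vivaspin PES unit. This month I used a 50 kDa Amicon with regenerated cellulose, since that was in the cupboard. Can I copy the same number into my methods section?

No, yours is probably nearer 1.7 mM. Equal cutoffs do not mean equal detergent retention. Dilute DDM goes through the 50 kDa PES unit almost unhindered, even though its micelles are around 70 kDa. It accumulates in the cellulose unit, and it would also accumulate on 30 kDa PES.

Use final = initial × [1 + cf × (n − 1)], with n as the fold concentration and cf as an empirical factor for your device and starting concentration. A reasonable first guess for your Amicon is 0.6, giving 0.5 × (1 + 0.6 × 4) = 1.7 mM. The old number is about threefold too low. Detergent bound to rhodopsin comes on top of this.

Those factors are only rough, and membrane chemistry is not proven to explain the difference. Before publishing, repeat the spin with plain DDM buffer and assay the feed, retentate and filtrate. Proton NMR works well: compare the one-proton maltoside signal at 5.34 ppm with 1 mM DSS, using integrals per proton and correcting for dilution.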